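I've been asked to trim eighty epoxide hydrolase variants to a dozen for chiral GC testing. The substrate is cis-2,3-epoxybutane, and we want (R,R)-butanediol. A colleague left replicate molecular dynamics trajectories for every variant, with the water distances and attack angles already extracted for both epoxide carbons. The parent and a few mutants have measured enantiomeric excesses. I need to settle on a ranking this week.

The natural screen is to count near-attack conformations. Is there any reason to distrust that here? It becomes unreliable when the reacting atoms bear bulky or conjugating groups, such as phenyls, whose clashes and orbital alignment may only matter once the bond is forming. That would call for comparing transition states in a large quantum chemical cluster. My substrate has just a methyl on each carbon, so there is little bulk and no aromatic ring to align. Counting is a reasonable choice.

I'll apply the same distance and angle cutoffs throughout, tally qualifying frames at each carbon, and map each attack to its product. Then I'll rank by estimated enantiomeric excess, (N wanted − N unwanted)/(N wanted + N unwanted).

As usual, I'll check that replicates agree and that the measured enzymes come out sensibly. Variants with hardly any qualifying frames get flagged, since their ratios are noisy and they may be slow. The best twelve go to GC, which will supply the real selectivities.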